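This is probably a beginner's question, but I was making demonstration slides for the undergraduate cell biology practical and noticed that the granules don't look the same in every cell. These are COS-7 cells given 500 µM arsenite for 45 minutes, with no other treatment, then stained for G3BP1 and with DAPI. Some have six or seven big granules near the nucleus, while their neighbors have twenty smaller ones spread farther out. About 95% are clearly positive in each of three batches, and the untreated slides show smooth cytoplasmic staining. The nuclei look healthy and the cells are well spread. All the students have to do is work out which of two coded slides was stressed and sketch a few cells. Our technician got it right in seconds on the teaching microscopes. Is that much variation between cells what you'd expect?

Yes, that is normal, and your slides sound ready to use. Stress granules start small and numerous, then fuse and tend to move toward the nucleus. Neighboring cells go through this at different rates and differ in size, shape and G3BP1 level, so at 45 minutes you catch a mixture. With 95% positive across three batches and smooth untreated controls, there is no reason to change the protocol.

A few lines in the handout will stop the students wondering the same thing:

1. Look for distinct bright dots in the cytoplasm, whatever their size or number.
2. Check several fields before deciding, since an occasional stressed cell has none.
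3. Sketch both a cell with a few large granules and one with many small ones.

Keep the slides cold and dark, and have students close the shutter between looks so the last group gets a good signal too.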